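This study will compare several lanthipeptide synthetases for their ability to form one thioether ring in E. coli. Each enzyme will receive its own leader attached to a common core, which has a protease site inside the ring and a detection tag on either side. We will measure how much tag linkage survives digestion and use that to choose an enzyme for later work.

We will reassess the tags for each synthetase, because they are part of its substrate. A common core can make an active enzyme look inactive: highly charged FLAG can suit NisBC yet prevent cyclization by ProcM, even with the correct leader. Each enzyme will therefore receive both a FLAG/His6 core and a more neutral HA/His6 core. We will compare percent resistance, 100 × digested signal / mock-digested signal, with no-enzyme background and reject no enzyme on FLAG alone. Evidence favoring HA is limited to one ProcM design, so these pairs will decide each case.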